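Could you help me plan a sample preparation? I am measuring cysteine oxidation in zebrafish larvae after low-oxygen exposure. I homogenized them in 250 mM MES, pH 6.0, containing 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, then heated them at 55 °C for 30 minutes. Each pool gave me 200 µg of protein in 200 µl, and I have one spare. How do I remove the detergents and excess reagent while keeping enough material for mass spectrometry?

Use SP3 bead capture, and leave your homogenates at pH 6.0. Many protocols call for neutral or alkaline samples, but adding base would make any remaining free thiols more reactive, and you can expect around 90% capture or more without it. Although the beads and SDS-coated proteins are both negative, ethanol probably loosens the detergent and aggregates the unfolded protein onto the surface.

1. Shear the DNA, since it hinders binding.
2. Mix in 40 µl of carboxylate magnetic beads at 50 µg/µl for five minutes.
3. Shake with 400 µl of absolute ethanol for five minutes, place on a magnet for two, and reserve the supernatant.
4. Rinse twice with 80% ethanol.
5. Digest in 50 mM HEPES, pH 7.7, with trypsin and Lys-C, each at 1:100 by mass. Pool the digest with a second elution.

Support comes from albumin and mammalian lysates, so try your spare pool first. Compare its supernatant with known fractions of the input on a gel. If well over 10–20% remains, examine ethanol fraction, bead amount and shearing before considering pH.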